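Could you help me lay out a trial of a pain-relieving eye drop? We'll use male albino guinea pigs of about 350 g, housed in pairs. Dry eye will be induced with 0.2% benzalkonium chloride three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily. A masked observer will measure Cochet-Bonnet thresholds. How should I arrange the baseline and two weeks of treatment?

Start from the fact that you'll create the condition by injuring the tissue whose response you measure. Tissue under repeated insult can pass through quite different states, so a steady dose doesn't guarantee a steady phenotype.

Here the response actually reverses. Around day 10, these corneas are swollen, sometimes ulcerated, and almost unresponsive to touch, probably from acute injury. By day 21, on the same doses, they are hypersensitive. With an early baseline, you would be testing pain relief in numb eyes, and the later rise would be tangled up with your drug's effect.

Measure sensitivity before induction, include saline controls, and agree on veterinary monitoring and humane endpoints. Dose through the numb period, welfare permitting, and take your baseline on day 21. Expect blinking at roughly 50 mm of filament, against 25–30 mm in controls. Randomize once swelling and ulcers have largely resolved, dry eye signs persist, and sensitivity exceeds that of controls. Then treat on days 22–35, continuing both inducing agents throughout.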